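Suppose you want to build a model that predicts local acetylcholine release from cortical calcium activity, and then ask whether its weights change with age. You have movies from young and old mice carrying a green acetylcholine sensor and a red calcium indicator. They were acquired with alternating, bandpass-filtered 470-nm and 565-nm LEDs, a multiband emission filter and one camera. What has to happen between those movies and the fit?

A regression will happily use any signal shared by its input and its target, including one the microscope put there. Green indicators hardly absorb at 565 nm, so you might trust the calcium input. But a phosphor-converted LED also gives off light near 425 nm, and bandpass filters block only over a limited range. Escaping violet excites the acetylcholine sensor, and the emission filter lets the result through. Your predictor then contains part of your target, and a difference in sensor expression could look like aging.

So begin at the bench. Lay each LED's complete spectrum over its filter's transmission curve. Put a 450-nm longpass in the 565-nm beam, which is the step everything else rests on. The leak has no established size, so image a green-only sample with and without that filter. If you lose more light than its normal transmission accounts for, collect the movies again.

Now calibrate with purified green protein, purified red protein and buffer, over several powers and exposures. Energy is power times exposure, and R is off-peak energy divided by on-peak energy. At each R, plot each protein's blank-subtracted off-peak fluorescence against its on-peak fluorescence. The slope is C, and you want its value at your own settings.

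Expect very little green in the red frames now, but several percent of the red fluorescence in the green frames, because blue light excites red indicators directly. Remove it from the intensities, before ΔF/F, as F470 − C(red) × F565. This adds noise and ignores hemoglobin absorption, so omit it if the green signal dwarfs the contamination.

Finally, vary C and watch the cross-correlation. A negative notch at zero lag suggests you took too much. Do not force the correlation to vanish, since the biology really is coupled. Check doubtful results with a ligand-insensitive sensor, and then fit your model.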